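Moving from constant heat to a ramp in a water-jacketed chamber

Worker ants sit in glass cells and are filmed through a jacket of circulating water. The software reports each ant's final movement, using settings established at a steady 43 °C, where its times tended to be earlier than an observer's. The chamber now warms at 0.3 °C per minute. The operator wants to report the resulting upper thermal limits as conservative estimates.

Treat these limits as more likely too high. Missed twitches make static endpoints early, but warming water may add bubbles that exceed the old noise threshold, and one detection after coma is enough. Five minutes of delay adds 0.3 × 5 = 1.5 °C.

Run dead ants through the entire ramp and reset the threshold. Review the footage wherever an endpoint falls well after activity collapses. Hand-score a subset from each assay and treatment, and calculate automated minus manual values to establish each bias separately. The evidence is thin, so no standard correction exists.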